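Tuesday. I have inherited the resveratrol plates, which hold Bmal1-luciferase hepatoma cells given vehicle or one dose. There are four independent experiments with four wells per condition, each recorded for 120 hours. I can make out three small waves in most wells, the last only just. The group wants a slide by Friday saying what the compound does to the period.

My instinct is to time the troughs and run a test. But with three troughs, the mean interval is just half the distance from first to last. If that feeble last wave sags two hours late, I gain an hour of period. If resveratrol reshapes it in every well, I also gain a convincing p-value, while the falling edges might say the reverse.

So I need five columns per well, all from detrended hours 24 to 96: damped cosine period, peak spacing, trough spacing, rising mean-crossing spacing and falling mean-crossing spacing. Another sine fit would only repeat the cosine's assumptions, and averaging the columns would bury any contradiction.

Each column gets 10,000 label shuffles within experiments and a Bonferroni correction. I'll fix the wording now. If the signs match, I give the direction and range. If only one column moves, I say "tentative." If significant columns disagree, the slide says "unresolved, direction depends on method."

I have no grounds for picking a favorite, so all five go on the slide. I'll propose a second reporter as the check.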